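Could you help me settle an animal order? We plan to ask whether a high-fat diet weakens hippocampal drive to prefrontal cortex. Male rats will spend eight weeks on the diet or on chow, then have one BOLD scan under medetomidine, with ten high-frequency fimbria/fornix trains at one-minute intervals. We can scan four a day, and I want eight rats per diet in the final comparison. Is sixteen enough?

That depends on whether identically stimulated animals are all replicates of one response. If a stimulus sends some subjects into a different, lasting state, each group becomes two smaller ones, and pooling them adds both scatter and an offset from their unequal proportions.

Your protocol does this. In roughly half of sessions, the first hippocampal response stays high long after the train, probably because of afterdischarges. Late hippocampal responses are then larger, while prefrontal activation can be weaker. A few extra such sessions in the high-fat group could produce just the deficit you're looking for.

You need to classify sessions before averaging and compare diets within a class, so order about thirty-two rats, plus cover for surgical losses, and book at least eight days. That gives around eight per class per diet. A screening scan won't save animals, because rats can switch between sessions.

With diet concealed, sort each scan by whether its first hippocampal response recovers promptly, and carry that label over to prefrontal cortex. Average trains five to ten into one value per rat and region, then fit amplitude ~ diet × state. Because diet could alter the odds of a prolonged response and bias that comparison, also report the counts and the result from all rats.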